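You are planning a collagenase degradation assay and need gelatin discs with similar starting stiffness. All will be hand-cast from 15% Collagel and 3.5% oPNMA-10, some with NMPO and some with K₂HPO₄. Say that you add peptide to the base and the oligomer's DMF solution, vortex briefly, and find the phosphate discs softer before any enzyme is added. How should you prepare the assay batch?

Suspect the mixing order first. With K₂HPO₄, briefly blending in the peptide at the end yields weaker gels, so your digestion would start from unequal materials. Expressing results as a percentage of starting stiffness would leave that physical difference in place.

To correct it, combine the phosphate with the peptide alone. Mix well for 30 s or longer, until no white cloudiness remains, and then add the oligomer. This brings swollen stiffness into line with the NMPO discs. Recast the phosphate group this way and use those discs for the digestion.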